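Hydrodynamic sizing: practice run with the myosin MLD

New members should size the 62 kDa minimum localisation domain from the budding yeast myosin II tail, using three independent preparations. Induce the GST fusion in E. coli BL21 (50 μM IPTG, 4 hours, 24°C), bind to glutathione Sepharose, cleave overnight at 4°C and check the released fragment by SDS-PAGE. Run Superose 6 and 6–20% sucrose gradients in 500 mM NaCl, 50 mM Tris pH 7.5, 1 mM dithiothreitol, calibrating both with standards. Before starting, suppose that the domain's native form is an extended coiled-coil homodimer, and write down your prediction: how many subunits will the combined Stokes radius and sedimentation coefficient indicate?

The combined measurements should indicate two subunits, with a native mass near 124 kDa.

Neither measurement gives that mass alone. Gel filtration reports the Stokes radius, so an extended coiled coil elutes early and looks like a much larger globular protein. The same frictional drag slows it in the sucrose gradient, where it looks too small. Multiplying the two values cancels the effect of shape. For a typical protein, the mass in daltons is approximately 4,200 times the Stokes radius in nanometres times the sedimentation coefficient in Svedbergs. As a rough illustration, a radius of 7 nm and a coefficient of 4.2 S give about 124 kDa, whereas a monomer with that radius would sediment near 2.1 S.

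You might wonder whether 500 mM NaCl would separate the chains. High salt disrupts the electrostatic contacts that pack myosin tails into filaments, but the coiled coil is held mainly by its hydrophobic core and should remain paired. The buffer therefore helps you measure individual dimers. GST, which itself dimerises, stays on the beads after cleavage and does not contribute.

Expect a band near 62 kDa on SDS-PAGE, where the chains are separated. Calculate the native mass for each of the three preparations and divide by 62 kDa. An error of roughly 10–20% would still distinguish a dimer from a monomer or trimer, so record your prediction as two.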